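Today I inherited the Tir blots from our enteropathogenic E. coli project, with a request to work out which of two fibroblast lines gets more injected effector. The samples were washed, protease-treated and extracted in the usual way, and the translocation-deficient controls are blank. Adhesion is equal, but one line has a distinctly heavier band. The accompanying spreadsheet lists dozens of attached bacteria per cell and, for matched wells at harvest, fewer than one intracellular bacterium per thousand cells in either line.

A rushed note blaming the heavier band on bacterial uptake would be wrong here. That concern applies when one line takes in substantially more bacteria and shields their effector from protease. My spreadsheet shows almost none inside either line, far too few to plausibly account for this band. I can proceed normally. I will quantify Tir on unsaturated images, divide by the host loading control and compare the lines within each replicate. If the difference holds, I will write it up as evidence of greater injection.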